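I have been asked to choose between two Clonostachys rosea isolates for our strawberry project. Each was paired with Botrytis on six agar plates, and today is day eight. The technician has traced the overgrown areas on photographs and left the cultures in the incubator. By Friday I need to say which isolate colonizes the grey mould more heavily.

What I need is an amount of fungus. The tracings would miss thicker growth, or hyphae advancing underneath along the agar. Trichoderma can do both, and I cannot assume Clonostachys differs.

I will therefore collect everything within each Botrytis outline, down to the agar, then weigh it, homogenize it and extract a weighed portion. Absolute qPCR against known standards, with Clonostachys-specific primers for a single-copy target, will give copies per reaction. After scaling for dilution and the fractions of eluate and harvest used, I can compare log10 copies per colony between isolates.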